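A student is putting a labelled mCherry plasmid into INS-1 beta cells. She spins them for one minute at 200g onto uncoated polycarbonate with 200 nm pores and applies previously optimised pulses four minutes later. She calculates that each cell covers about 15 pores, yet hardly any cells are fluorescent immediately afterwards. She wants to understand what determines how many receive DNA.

Treat each pore as a resistance in series with the leak beneath the cell. The cell then experiences roughly V × Rseal / (Rseal + Rpore), where V is the voltage across both. A loose seal makes this small, however many pores are covered. Spinning supplies contact, but high seal resistance probably requires adhesion within those four minutes. Surface chemistry therefore matters, and bare, polyvinylpyrrolidone-coated and even fibronectin-coated polycarbonate deliver poorly.

She should add about 12 nm of alumina by atomic layer deposition at 90 °C and expect much greater uptake. Because the mechanism is inferred, she should compare surfaces at her own delay.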